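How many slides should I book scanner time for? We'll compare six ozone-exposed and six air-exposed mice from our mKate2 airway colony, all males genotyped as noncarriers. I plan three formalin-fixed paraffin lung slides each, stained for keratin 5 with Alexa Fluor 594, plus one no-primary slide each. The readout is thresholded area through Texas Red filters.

Best answer: The count depends on whether anything besides your stain could light that channel, since a built-in marker can remain detectable long after processing has killed the tissue. mKate2 is such a marker. It can fluoresce after formalin, paraffin and dewaxing, and would be expected to swell an Alexa Fluor 594 area. With expressing animals, you'd need a pilot session and probably another dye.

But the protein has to be there in the first place, and your mice didn't inherit the gene. Keep the 594 and book for 48 slides, comprising 36 stained and 12 no-primary. Scan them at the same settings, and treat each mouse as one replicate.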